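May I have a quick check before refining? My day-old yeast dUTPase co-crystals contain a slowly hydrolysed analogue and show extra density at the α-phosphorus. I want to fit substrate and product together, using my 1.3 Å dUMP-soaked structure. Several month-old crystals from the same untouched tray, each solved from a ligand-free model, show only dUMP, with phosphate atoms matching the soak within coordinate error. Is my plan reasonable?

Yes, go ahead with the soaked model. It would be a poor reference if product formed inside the crystal held a post-inversion pose that added dUMP failed to reproduce. Your month-old crystals have finished reacting and give the same pose as the soak, so either is suitable. Assign occupancy q to the analogue and 1 − q to dUMP, restrain both phosphates as tetrahedra, and estimate q from the β- and γ-phosphates. Then inspect the difference map and check that the leaving-group B-factors are sensible.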